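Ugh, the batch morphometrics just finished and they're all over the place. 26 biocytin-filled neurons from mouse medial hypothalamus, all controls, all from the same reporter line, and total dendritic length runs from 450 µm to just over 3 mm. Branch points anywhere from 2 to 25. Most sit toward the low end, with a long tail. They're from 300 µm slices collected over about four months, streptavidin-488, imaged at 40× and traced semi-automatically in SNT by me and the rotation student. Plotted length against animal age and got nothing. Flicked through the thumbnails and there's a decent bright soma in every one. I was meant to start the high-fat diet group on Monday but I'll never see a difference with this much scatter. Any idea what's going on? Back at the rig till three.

My best bet is that many of the small cells are incomplete, since a bright soma says little about the dendrites. Open the full stacks for the five smallest and five largest, overlay the traces, and check these in order.

1. Dendrites that end abruptly at a slice surface, often in a bulb, were cut. Plot length against soma depth. If shallow cells are shorter, patch at least 50 µm deep and exclude cells with cut primary dendrites.
2. Dendrites that fade within the tissue are underfilled or understained. Check recording time, access resistance and staining batch. Fill for 15 to 20 minutes and stain for 24 to 48 hours with 0.5% Triton.
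3. Traces that miss visible branches or include the axon point to tracing differences. Plot by tracer and date, confirm voxel sizes, and both retrace the same five cells blind under agreed rules.
4. If the small cells are complete and correctly traced, the spread is probably real, as one reporter can label several cell types. Stratify by subregion, analyze log length and size the groups from that variance.

You can still start the diet on Monday, but add concurrent chow controls so that improving technique can't masquerade as a diet effect. Settle the exclusion rules before recording from either group.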